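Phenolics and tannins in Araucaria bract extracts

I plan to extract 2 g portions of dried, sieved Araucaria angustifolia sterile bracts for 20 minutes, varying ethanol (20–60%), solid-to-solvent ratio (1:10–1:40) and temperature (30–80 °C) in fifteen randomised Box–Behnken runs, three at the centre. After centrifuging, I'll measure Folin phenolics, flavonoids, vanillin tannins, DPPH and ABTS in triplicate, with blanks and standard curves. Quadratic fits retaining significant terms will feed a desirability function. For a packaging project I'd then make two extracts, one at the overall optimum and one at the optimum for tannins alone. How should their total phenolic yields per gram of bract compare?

Your bracts contain small phenolics, condensed tannins and material bound to the cell walls. The bound fraction will stay in the pellet under either condition. The rest dissolves to an extent set by ethanol, heat and solvent volume, and warmth and generous solvent generally favour both soluble groups. Some tannin may oxidise or settle out on cooling, but twenty minutes allows limited degradation, and the loss would have to differ substantially between your two extracts to separate them. Keep the vessels closed, since ethanol evaporates readily at 80 °C.

At centrifugation, the pellet retains perhaps 4–8 mL as a rough estimate. That matters at 20 mL of solvent but much less at 80 mL, and both optima will probably lie towards the larger volume when responses are expressed per gram of bract. In the supernatant, the tannins that react with vanillin also reduce Folin reagent and quench DPPH and ABTS. Your five responses therefore largely measure overlapping material, and optimising for tannins does nothing to remove the other phenolics.

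I also considered whether fifteen runs, supporting up to ten coefficients, could misplace an optimum, especially at a corner that Box–Behnken never samples. That could bias the predicted yield. To separate the actual yields much, though, it would have to send the two optima to quite different regions. Correlated responses measured on the same extracts tend to move together, and extraction surfaces are usually broad near the top.

I would expect the two extracts to give very similar total phenolic yields per gram, within roughly 10%, from similar conditions. The overall optimum may be slightly higher because Folin phenolics contribute to its selection, but the difference may be too small to resolve when you assay the two extracts.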